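In the isolated stomatogastric ganglion of the crab Cancer borealis, one strong static incubation with G-SIFamide largely prevents the peptide from eliciting the gastric mill rhythm again. Either 1 μM in hemolymph or 10 μM in saline is enough. On a later challenge with peptide in unfed hemolymph, expect the rhythm about a tenth as often. On limited evidence, washing for 2–6 hours does not restore it. A crossover comparing fed and unfed hemolymph would therefore confuse carryover with feeding state.

Ordinary recovery checks miss this. The peptide still speeds up the pyloric rhythm, and the dorsal gastric (DG) neuron usually still bursts. Retesting with 1 μM in saline reveals little, because that rarely elicits the gastric mill rhythm anyway.

The loss after an hour's wash comes from the strong exposure, rather than elapsed time or handling. The mechanism is unknown: receptor loss is one possibility, and a lasting effect of the intense rhythm is another.

**Count only each ganglion's first strong exposure.** This takes more ganglia but avoids the roughly tenfold loss. Randomize ganglia to hemolymph type or to any 10 μM benchmark.

A workable setup is a desheathed ganglion in a 300–500 μL petroleum jelly well, with fresh, chilled hemolymph from donors unfed for at least 24 hours or fed one hour earlier. Static wells warm by up to 3°C, so handle controls identically.

1. Rest the isolated ganglion for at least 30 minutes.
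2. Incubate in saline, then saline with 1 μM peptide, for 15 minutes each. This control causes no detectable suppression.
3. Superfuse saline for 60–90 minutes.
4. Incubate in hemolymph, then hemolymph with freshly added 1 μM peptide, for 15 minutes each.

Identify the rhythm by long inferior cardiac neuron bursts (at least one second is a workable cut-off), with pyloric interruptions and coordinated lateral gastric, anterior median and DG activity. DG need not burst every cycle.

Repeated superfusion at 5 μM in saline reportedly causes no suppression, though whether delivery or dose makes the difference is not established. Shorter exposures, other peptides and other species are open cases, so check before any crossover. Give your strongest treatment by your own delivery method, wash for the planned interval, repeat it and score the output you will compare. Also challenge time-matched ganglia first given only the control. A decline only after strong pretreatment means carryover. If both groups decline, suspect rundown or suppression by the control itself.

If the response repeats, a counterbalanced crossover is reasonable. Otherwise, give each ganglion one strong exposure and compare between ganglia.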